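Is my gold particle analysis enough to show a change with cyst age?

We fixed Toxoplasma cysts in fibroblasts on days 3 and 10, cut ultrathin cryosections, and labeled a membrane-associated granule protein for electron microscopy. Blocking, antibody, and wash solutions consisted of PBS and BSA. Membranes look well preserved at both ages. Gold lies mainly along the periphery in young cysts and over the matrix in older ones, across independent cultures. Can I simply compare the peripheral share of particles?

Yes, that is the right comparison. This pattern can be an artifact when whole cysts are permeabilized for immunofluorescence. Saponin kept in the staining buffers can remove a protein such as GRA5 from the edge of mature cysts while mostly sparing young ones. In that setting, you would compare a brief saponin pulse with continuous treatment at each age.

Your solutions were just PBS and BSA, and sectioning gave the antibodies access to both edge and interior. There was no detergent to extract the protein, so you have no reason to add that comparison.

Sample cyst profiles systematically from a random start, and define a peripheral band of fixed width before counting. Correct for background using your negative control, then divide peripheral particles by the sum of peripheral and matrix particles. Also report particles per unit area in each compartment, since larger cysts have proportionally more matrix. Summarize by culture and compare the ages. If both measures shift toward the matrix, report that the protein's distribution changes with maturation.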